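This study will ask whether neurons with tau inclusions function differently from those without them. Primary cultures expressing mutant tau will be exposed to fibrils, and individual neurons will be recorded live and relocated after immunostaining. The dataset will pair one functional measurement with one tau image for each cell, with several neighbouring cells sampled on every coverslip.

Each cell's label reflects whatever tau survives processing, and in P301S transgenic cultures extraction can conceal extensive seed-induced AT8 staining. We will therefore test inclusion-negative neighbours against unseeded tau-expressing neurons before treating them as functionally normal. Because published findings are inconsistent, a pilot will determine our classification. If unextracted AT8 distinguishes seeded from unseeded cultures, we will blindly score unextracted cells as inclusion-bearing, early-pathology or apparently unaffected against the unseeded baseline. If both stain highly, as is possible with viral overexpression, we will score inclusions alone using MC1, pFTAA or extraction.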